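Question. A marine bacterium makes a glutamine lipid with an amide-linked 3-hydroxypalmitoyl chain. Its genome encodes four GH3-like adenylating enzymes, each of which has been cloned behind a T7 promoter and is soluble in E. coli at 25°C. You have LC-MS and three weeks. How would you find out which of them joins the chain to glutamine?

Model answer. Misfolding in a foreign host is the usual fear, but the solubility of all four proteins makes it less pressing.

More troublesome is that the enzymes have been moved away from their normal supplies. A catalyst that lacks a suitable substrate looks just like an inactive one, whether the host fails to provide it or the experimenter guesses wrongly. These candidates would need free fatty acid, which is probably scarce in E. coli. A GH3-like ornithine-acylating enzyme can yield nothing detectable in cells, and can barely respond to the hydroxy acid that its mature lipid implies. For glutamine enzymes this is only a suspicion, but it could cost us the right gene.

I would therefore screen first in crude lysate. Each 200 µL reaction would contain 100 µL extract at about 1.5 mg/mL protein, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂, glutamine at a trial concentration of 1 mM, and fatty acid sonicated with Triton X-100. After an hour at 30°C, I would extract the lipids and seek a product absent from empty-vector lysate. Every candidate would get palmitate and 3-hydroxypalmitate in separate tubes.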